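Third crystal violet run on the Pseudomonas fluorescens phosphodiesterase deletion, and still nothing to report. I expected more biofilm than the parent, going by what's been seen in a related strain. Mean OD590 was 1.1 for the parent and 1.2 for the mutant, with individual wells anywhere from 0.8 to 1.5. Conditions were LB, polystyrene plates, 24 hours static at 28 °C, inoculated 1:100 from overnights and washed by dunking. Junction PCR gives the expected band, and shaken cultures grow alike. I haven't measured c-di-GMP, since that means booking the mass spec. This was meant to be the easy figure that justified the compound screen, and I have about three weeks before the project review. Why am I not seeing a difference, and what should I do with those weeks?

Most likely this phosphodiesterase matters little in LB at 24 hours, or others compensate. Your well scatter could also hide a modest effect.

In week one, compare LB with minimal medium at high and low phosphate, sampling at 6, 12 and 24 hours. Match starting ODs, avoid edge wells, wash by gentle pipetting and include a known hyperadherent strain if available. Run swim plates (0.3% agar) too, since reduced swimming would suggest raised c-di-GMP.

Book the mass spec now for week two, using your best condition, and start building a complementation plasmid. Use week three for three independent repeats.

If c-di-GMP rises without extra biofilm, try Congo red plates for matrix changes. If nothing shifts, report that this target doesn't yet justify a screen. In either case, propose testing other phosphodiesterases, since one that barely affects total c-di-GMP may still control attachment. Evidence for this varies between systems, so check each mutant's biofilm directly.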